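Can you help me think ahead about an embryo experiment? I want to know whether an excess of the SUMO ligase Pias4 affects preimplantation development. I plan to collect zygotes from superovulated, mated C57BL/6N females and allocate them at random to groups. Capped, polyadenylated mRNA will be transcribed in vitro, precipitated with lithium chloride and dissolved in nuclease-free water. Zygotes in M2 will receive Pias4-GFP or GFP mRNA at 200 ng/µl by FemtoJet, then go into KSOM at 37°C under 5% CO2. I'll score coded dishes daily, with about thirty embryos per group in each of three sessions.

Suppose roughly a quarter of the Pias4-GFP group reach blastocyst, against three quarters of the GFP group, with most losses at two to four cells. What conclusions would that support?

Injection injury, RNA burden or GFP could each impair development, but would have to affect the Pias4 group far more to explain this gap. An injection of roughly 5 to 10 pl delivers 1 to 2 pg of RNA in either group. Because the GFP transcript is shorter, controls receive roughly two to three times as many molecules, yet 75% reach blastocyst. These shared burdens are therefore poor explanations for about 23 blastocysts against 68 from ninety embryos each.

Dose matters more for interpretation. Roughly a million transcripts should far exceed the endogenous message, and translation within hours puts the protein in place before major genome activation at the two-cell stage. Later RNA decay would not undo an early arrest. Such excess is the intended treatment, although it could act by sequestering partners as well as by increasing SUMOylation.

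The result would support the conclusion that excess Pias4, supplied as a GFP fusion, impairs preimplantation development, mainly at two to four cells. The timing is compatible with disturbed genome activation but does not establish it, nor does it define the normal role of Pias4. A ligase-dead mutant at matched expression and a nascent transcription assay would test the mechanism.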